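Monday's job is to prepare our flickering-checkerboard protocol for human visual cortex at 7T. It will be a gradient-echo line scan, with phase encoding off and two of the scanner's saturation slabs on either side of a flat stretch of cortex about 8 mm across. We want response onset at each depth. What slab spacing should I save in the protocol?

Typing 8 mm won't give me 8 mm. Vendor slabs leave a line wider than their gap, and the excess differs between set-ups, so I need our own profile. I'll take phase-encoded images with and without saturation and read off the full width at half maximum and the centre signal retained. Closing the gap costs signal inside the line, so overlap comes last, and only while enough remains. I'll begin at +8 mm, expect too broad a line, and step down, saving the largest gap whose measured width fits the patch.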